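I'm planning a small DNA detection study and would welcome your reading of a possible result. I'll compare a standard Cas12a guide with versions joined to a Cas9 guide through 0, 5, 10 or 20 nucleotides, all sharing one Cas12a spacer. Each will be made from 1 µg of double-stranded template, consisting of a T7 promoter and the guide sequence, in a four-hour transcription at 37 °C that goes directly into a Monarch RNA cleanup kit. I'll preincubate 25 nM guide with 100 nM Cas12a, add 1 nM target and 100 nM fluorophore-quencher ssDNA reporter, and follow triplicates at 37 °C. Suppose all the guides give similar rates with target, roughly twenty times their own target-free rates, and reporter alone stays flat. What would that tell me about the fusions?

The obvious reading is that the fusion guides support target-dependent Cas12a activity about as well as the standard guide, and that linker length from 0 to 20 nucleotides makes little difference.

What could undo that is reporter cleavage caused by something carried along with the guides. You have no DNase step, and an RNA cleanup column can retain DNA, so some transcription template probably comes through. It contains the very sequence the spacer recognises. If 1 µg of template yields a few tens of micrograms of RNA, carryover could amount to very roughly a few tenths of a nanomolar in the assay, which isn't trivial beside 1 nM target. However, Cas12a needs a suitable PAM, typically TTTV, to open double-stranded DNA efficiently. In the template, the spacer sits next to the end of the direct repeat, which doesn't supply one, so it should be a poor activator. A contaminating nuclease could also cut the reporter, and the flat reporter-only wells wouldn't exclude one arriving with the guide or enzyme.

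Your target-free reactions settle both points. They contain the same guide preparation and Cas12a, so any template or nuclease is equally present there. Those reactions run at about one twentieth of the rate with target, which means all sources of background together account for only about 5% of the signal. Subtracting that would barely shift the comparison. And because the rates with target and the fold increases are both similar across guides, the backgrounds must be similar too, so no fusion is being made to look good by a dirtier preparation.

The straightforward reading holds. Under these conditions, adding the Cas9 guide, even with no linker, causes no appreciable loss of Cas12a detection activity and no appreciable rise in background, and all four fusions are usable.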